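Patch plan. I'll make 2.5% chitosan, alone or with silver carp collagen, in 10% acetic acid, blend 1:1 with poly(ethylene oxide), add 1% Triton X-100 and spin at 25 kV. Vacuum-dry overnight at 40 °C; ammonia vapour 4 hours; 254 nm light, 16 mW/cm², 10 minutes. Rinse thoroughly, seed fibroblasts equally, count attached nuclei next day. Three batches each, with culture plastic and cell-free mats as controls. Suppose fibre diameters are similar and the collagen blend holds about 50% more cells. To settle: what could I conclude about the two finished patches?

Your two mats go through the same finishing steps, so I first considered whether those could damage them enough to spoil the comparison. Ammonia vapour mainly neutralises chitosan acetate, making the fibres insoluble, and four hours should cause little chain cleavage. The ultraviolet dose is 9.6 J/cm², enough for some oxidation, crosslinking and scission, particularly in collagen, but unlikely to destroy the mats. Unfolded collagen still supports attachment, and any such changes are part of the finished patches you are asking about.

Residual Triton deserves a thought, because 1% in the spinning solution becomes a substantial fraction of the dry mat. To explain your result, though, it would have to survive thorough rinsing at harmful levels and do so preferentially in the chitosan-only mat. It is water-soluble, the fibres are thin, and both formulations start with the same amount, so that is unlikely. Well-spread cells on both would be further reassurance.

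Rinsing will also remove much of the poly(ethylene oxide) and possibly some collagen, especially as carp collagen can unfold at culture temperature. The final composition may therefore differ from the recipe. That limits what you can say about mechanism, but leaves the measured difference intact.

You could conclude that, made and rinsed this way, the collagen-blend patch carries about 50% more fibroblasts after one day than the chitosan patch, making it the better surface for early attachment and retention. Similar diameters argue against fibre size as the explanation, and the cell-free mats check for background mistaken for nuclei. The result would not establish that native triple-helical collagen remains, that cells bind it directly, or that proliferation or healing improves. If you want to attribute the gain to retained collagen, measure hydroxyproline in the rinsed mats.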